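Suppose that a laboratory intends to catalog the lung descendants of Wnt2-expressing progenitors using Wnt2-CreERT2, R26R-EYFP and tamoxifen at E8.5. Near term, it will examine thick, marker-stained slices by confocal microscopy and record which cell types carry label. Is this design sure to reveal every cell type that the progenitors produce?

The design is the right one, but it carries no guarantee, as the origin of a labeled cell shows.

Let N progenitors contribute to a compartment. Each recombines its reporter during the pulse with probability r, and a marked clone is then found in that compartment with probability d. The expected number of observed clones is N × r × d. If clones behave independently, the chance of seeing none is (1 − r × d)^N. A blank can therefore arise when N is zero, or when a real contribution is seldom marked or seldom found.

The first consequence is to choose a reporter that makes r × d large. For this driver and stage, EYFP typically yields more than tenfold the labeled lung cells that mTmG does. The difference probably lies in recombination, although expression or detection could contribute. Even with EYFP, some descendants may go unmarked.

The second is to raise d before breeding more animals. Search an apparently empty compartment in confocal stacks of 150 μm slices stained for its cell type. With endomucin, such slices reveal labeled distal endothelium using either reporter.

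The third is that one reporter cannot show how much a blank depends on that reporter. To find out, vary the allele while sharing the pulse. Mate the driver to EYFP/mTmG animals, so that littermates receive one allele each. Induce two or three litters and leave one untreated to expose leak. Obtain total counts by flow cytometry with separate GFP and YFP filters, and compartment counts by matched imaging.

Comparable counts mean that the choice has little effect. Lower counts with unchanged fates indicate underlabeling. A fate unique to one reporter is being missed by the other, provided untreated embryos have no label. A double blank makes exclusion stronger, though still short of proof.

The laboratory should proceed with EYFP, enter blanks as "not detected", and run the comparison before arguing against any fate.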